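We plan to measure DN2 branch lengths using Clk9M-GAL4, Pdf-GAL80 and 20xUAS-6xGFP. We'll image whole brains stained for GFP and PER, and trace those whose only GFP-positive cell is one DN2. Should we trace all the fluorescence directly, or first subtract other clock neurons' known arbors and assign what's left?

Faint fine branches would be the usual concern, but your reporter is a bright one.

You are narrowing a pattern by repression, and repression can leave enough activity to show. That misleads when unwanted cells are labelled but presumed dark. With Clk206-GAL4 and cry-GAL80, for instance, s-LNvs and DN1as persist despite expressing cry, so DN2 fibres need identifying by exclusion and confirming with cleaner drivers.

Your selection rule, though, means that every other cell has been observed to be unlabelled, in the same brain and with the same reporter. No neighbour is there to lend a branch, and subtracting arbors could discard real DN2 segments. Trace directly from the soma, follow each branch to its tip, and measure the lengths in three dimensions.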